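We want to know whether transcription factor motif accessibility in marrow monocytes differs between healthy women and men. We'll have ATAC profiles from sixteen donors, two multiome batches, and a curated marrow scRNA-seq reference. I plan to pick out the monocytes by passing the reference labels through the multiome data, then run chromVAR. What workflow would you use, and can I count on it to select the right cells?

Select the monocytes using gene activity, then run chromVAR on their peaks. Stray lymphocytes would bring their own motif signals into your comparison, and in healthy human marrow, peak-based bridging confuses broad types more often. Both Seurat and partial least squares show this.

For the multiome and donor cells, tally fragments across each gene plus the conventional 2 kb upstream, with shared gene definitions and normalization. Build the bridge's ATAC reduction from that matrix, project the donors, and transfer the labels.

Is it sure to work? No. Some errors will remain, and a gain across broad types doesn't guarantee one for your monocytes. The advantage also isn't established for monocyte subsets, other references or standalone scATAC-seq queries.

You can check by labelling both multiome batches from RNA, using the reference's names. Let each serve as the bridge for the other's ATAC, trying both inputs on the same cells. Compare errors for each type and their mean, watching mistakes into and out of monocytes. Use gene activity for the selection unless peaks consistently do at least as well.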